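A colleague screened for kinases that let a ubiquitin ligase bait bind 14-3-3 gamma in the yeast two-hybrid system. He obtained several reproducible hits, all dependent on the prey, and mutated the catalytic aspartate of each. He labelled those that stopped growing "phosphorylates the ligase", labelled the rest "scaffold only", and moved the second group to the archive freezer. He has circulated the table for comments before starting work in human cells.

The controls are useful, but both labels claim too much, and "scaffold only" is the costly one because it ends the investigation. A scaffold can also be an enzyme acting on the bait. With a prey that binds as many kinases as 14-3-3 does, scaffolding may sustain growth and hide the loss of phosphorylation. He should retrieve those clones and relabel them "activity not required in yeast; phosphorylation undetermined". The others have shown only that they need activity in yeast.

Both groups then need the same test. He should transfect human cells with the ligase plus active kinase, mutant kinase or empty plasmid, and confirm similar expression. Phosphorylation is scored as phosphoprotein stain over total protein in the immunoprecipitated ligase. Binding is scored as ligase recovered on recombinant gamma beads over input. Kinases go forward if the active form exceeds both controls on both scores beyond replicate noise, and the remainder are reported as "not detected".

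The yeast table, together with co-immunoprecipitation of each kinase with gamma, can then set the order of functional tests.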